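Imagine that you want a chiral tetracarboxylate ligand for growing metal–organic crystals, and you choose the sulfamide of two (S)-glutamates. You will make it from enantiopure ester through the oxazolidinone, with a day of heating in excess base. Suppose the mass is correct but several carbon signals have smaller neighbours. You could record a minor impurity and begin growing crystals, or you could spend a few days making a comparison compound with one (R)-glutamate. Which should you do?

Make the comparison compound. For the glutamate–glutamate sulfamide, this route can give a mixture of diastereomers, and your correct mass fits either one. Take the first option and you may be feeding two differently shaped ligands into every crystallization.

So look at the crude and purified product by NMR or HPLC, then add the reference. If the small signals grow, you have identified the epimer. The spike also tells you whether your method separates the pair at all.

Where would an epimer come from? Possibly the long heating with base, though making the oxazolidinone or removing the esters could also do it. Sample early, late and after deprotection, and see where the fraction climbs. If it stays level, look earlier.

If you confirm a mixture, the first thing to try is the sulfamoyl chloride route in its entirety. Activate with sulfuryl chloride without base, add triethylamine to the coupling in ice, stir for half an hour at room temperature, and hydrolyse without heating. Measure the ratio again, and grow your crystals from the batch that shows one diastereomer.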